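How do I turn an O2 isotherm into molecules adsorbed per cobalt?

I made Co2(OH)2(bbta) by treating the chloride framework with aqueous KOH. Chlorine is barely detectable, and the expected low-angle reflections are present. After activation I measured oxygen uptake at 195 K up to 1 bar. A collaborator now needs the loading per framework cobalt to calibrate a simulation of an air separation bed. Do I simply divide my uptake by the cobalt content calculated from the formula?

For pure material, divide the uptake in mmol/g by 6.45 mmol of cobalt per gram. However, your checks have not established purity. KOH treatment can leave considerable Co(OH)2 mixed with intact, chloride-free framework. Every tenth of the mass that is nonporous cuts the apparent loading by about a tenth, and the simulation would inherit that error.

The KOH evidence is thin and other labs' results go both ways, so examine your own powder. With Cu Kα, look around 19°, 32.5° and 38° 2θ, remembering that cobalt fluorescence can bury small peaks. Carbon and nitrogen well below 23.25% and 27.11% suggest inorganic material or retained water.

For calibration data, I would remake it from desolvated Co2Cl2(bbta) using ammonia, whose low hydroxide concentration is less likely to dislodge cobalt. Cover each 100 mg with 100 mL of 1 M aqueous ammonia for a day at room temperature, three times in all, using new solution each time. Give it three daily water soaks, or more if still basic, then a methanol rinse and 12 hours under vacuum at 160 °C. Recheck purity, remeasure, and then divide.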